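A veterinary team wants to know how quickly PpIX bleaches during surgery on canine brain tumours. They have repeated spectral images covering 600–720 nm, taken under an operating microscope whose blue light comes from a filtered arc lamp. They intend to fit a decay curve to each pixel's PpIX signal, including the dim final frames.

The filtered arc lamp matters because leaked red light reflects into the detector. Hence signal = porphyrins + falling autofluorescence + rising leakage. Approximating the last two as lines with slopes −u and v gives a net slope v − u, which can have either sign.

Therefore fit F = a·PpIX + Σcₖ·photoproductₖ + b₀ + b₁(λ − 660)/60 per frame, constraining only a and cₖ to be nonnegative. Forbidding positive b₁ probably depresses late amplitudes, exaggerating bleaching; check using blanks with added PpIX signals. Judge detection and weight the decay fit using a's variance from s²(AᵀA)⁻¹, where s² is residual variance and A the design matrix.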